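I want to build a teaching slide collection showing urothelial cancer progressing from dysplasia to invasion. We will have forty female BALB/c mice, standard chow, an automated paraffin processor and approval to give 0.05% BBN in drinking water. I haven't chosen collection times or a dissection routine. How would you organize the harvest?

Best answer: You are about to choose a tissue and a calendar for a particular host, and the tempting source is a protocol written for a different one. A carcinogen's target and pace needn't carry across strains and sexes, so a borrowed routine can discard the diseased organ or arrive too late.

The customary late bladder harvest would give you few cancers, and some mice would die waiting for it. In BALB/c females on chow, the main cancer arises in the renal pelvis or ureter. It affects around 85–90% of evaluable animals by weeks 17–20, against under a fifth for the bladder, and is the likeliest reason for weight loss and early death. Nobody knows why.

Try harvests at week 4 for dysplasia, week 8 for early invasion and about week 17 for established disease. The early timings are thinly supported, so pilot them. Keep to one recorded chow, because diet can alter the site, and check weight, posture and urine for blood from the first month.

From every mouse, including any found dead, take both kidneys, both whole ureters and the bladder. Section the pelves and ureters even if they look healthy, since tumors are often one-sided. Cut your normal reference slides from untreated mice.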